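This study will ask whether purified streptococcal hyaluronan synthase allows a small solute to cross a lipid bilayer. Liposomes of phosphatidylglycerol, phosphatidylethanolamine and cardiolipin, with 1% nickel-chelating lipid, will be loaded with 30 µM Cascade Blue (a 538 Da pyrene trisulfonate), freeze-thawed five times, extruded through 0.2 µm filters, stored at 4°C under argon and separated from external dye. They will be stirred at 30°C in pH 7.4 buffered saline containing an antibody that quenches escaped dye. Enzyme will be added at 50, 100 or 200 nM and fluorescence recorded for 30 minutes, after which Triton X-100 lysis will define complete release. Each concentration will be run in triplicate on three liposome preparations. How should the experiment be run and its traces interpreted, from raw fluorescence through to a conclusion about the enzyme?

A false conclusion here would most plausibly mean that dye escaped by a route other than the enzyme. Unaided leakage is one candidate, but a trisulfonate crosses intact bilayers extremely slowly. Roughly a few percent might escape in 30 minutes at 30°C, which could neither mimic substantial release nor increase with enzyme dose. A liposome-only trace measures it.

The step that such a trace, the replicates and the Triton endpoint cannot see is enzyme addition itself. A purified membrane protein usually brings detergent, which rises with dose, and binding to nickel lipid could disturb the bilayer. Dilution to nanomolar protein will probably leave detergent well below lytic levels, but this depends on the stock. Matched storage buffer and a similarly purified, His-tagged membrane protein without a dye pathway would test both possibilities.

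Each run should begin with a stable baseline, F0, in excess antibody, using osmotically matched buffer and excitation and emission near 400 and 420 nm. After enzyme addition, F(t) is recorded for 30 minutes, and Triton gives the final value, FT. Following dilution correction, percent release is 100 × (F0 − F(t))/(F0 − FT). Escape lowers fluorescence, and FT accounts for incomplete quenching. The matched buffer curve is then subtracted, and initial rates and 30-minute release are compared across doses.

Progressive quenching that accelerates from 50 to 200 nM, with nearly flat controls, would show that the synthase lets dye cross. That supports a pore without proving that hyaluronan uses it. Traces matching the controls would mean no detectable passage, provided the enzyme is active and membrane-associated.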